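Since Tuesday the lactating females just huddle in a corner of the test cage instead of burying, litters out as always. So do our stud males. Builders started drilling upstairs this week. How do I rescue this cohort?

The drilling is your best bet, since the males changed too, which argues against anything to do with lactation. Noise and vibration can make mice freeze or huddle, and much of it travels through the building at levels you barely notice.

Pause testing and ask the facility to move the animals, with their home cages and nests intact, to a quiet room well away from the work. If that is impossible, put racks on vibration damping pads and get the builders' schedule so you can test well after they stop. Check pups daily for milk spots and weight gain, and tell the vet, because disturbed dams may neglect or kill litters.

After a few quiet days, try some stud males, sparing the dams repeated exposure. Recovery in a quiet room, or over a weekend, supports the diagnosis. If they still huddle, check what else changed on Tuesday, especially bedding, disinfectant, lighting or the handler. A phone accelerometer on the bench gives a rough comparison of vibration with the drills on and off.

Flag all data since Tuesday, as low counts from immobile mice say little about burying. Resume once males return to baseline, with treatment groups balanced across days. If the dams pass your postpartum window first, rebreed them for after the drilling and include parity matched controls.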